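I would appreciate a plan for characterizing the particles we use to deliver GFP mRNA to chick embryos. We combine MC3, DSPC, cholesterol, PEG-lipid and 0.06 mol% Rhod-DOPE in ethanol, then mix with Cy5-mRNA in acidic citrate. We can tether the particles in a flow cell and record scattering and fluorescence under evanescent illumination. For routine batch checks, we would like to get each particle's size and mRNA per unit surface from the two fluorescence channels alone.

Your rhodamine channel probably measures volume, so it is the wrong denominator for mRNA per unit surface. Although Rhod-DOPE looks like a shell lipid, it is anionic, and cationic MC3 likely sweeps it into the core with the RNA during mixing. Treating it as area would also exaggerate your size spread. Calibrate it as follows.

1. Prepare a companion batch with labelled PEG-lipid. This supplies your area readout and shows whether the microscope can recover area scaling.
2. Obtain radii without fluorescence. Record scattering in 0–30% iodixanol, normalize to silica beads of known size, and fit radius and refractive index with a Rayleigh–Gans–Debye model. Discard poor fits and sizes at which scattering no longer increases with radius.
3. Account for field decay in both scattering and fluorescence, or large particles will seem too dim. Divide fluorescence by the particle average of exp(−z/d), where z is height above the glass and d is the intensity decay length.
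4. Treat particles lacking Cy5 as a separate group. They may be about a tenth of the total.
5. Fit log intensity against log radius to get the cargo slope a and dye slope b. Expect b near 3 for Rhod-DOPE and near 2 for PEG-lipid. An RNA-free shell of thickness t can raise a to 3r/(r−t).
6. Predict the change in cargo/dye as (r₂/r₁)^(a−b). Doubling the radius should leave it nearly unchanged with Rhod-DOPE and roughly double it with PEG-lipid.
7. Plot log dye against log cargo, which largely bypasses sizing errors. Uniform loading gives 1 for a volume label and 2/3 for a surface label. Distrust a gentle decline in intensity/r³, which radius errors can produce unaided.

For routine sizing, use r = r₀(I/I₀)^(1/b), where r₀ and I₀ are a calibrated particle's radius and corrected dye intensity. The volume expectation rests on MC3 particles of roughly 70–80 nm radius, and the dye's location is inferred, so recalibrate whenever the recipe changes.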